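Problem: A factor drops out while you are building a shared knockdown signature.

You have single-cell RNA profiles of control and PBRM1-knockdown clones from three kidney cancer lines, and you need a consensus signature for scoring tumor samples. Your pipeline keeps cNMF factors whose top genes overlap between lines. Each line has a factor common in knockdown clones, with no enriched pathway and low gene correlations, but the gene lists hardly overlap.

Cells that derepress different subsets of genes can load on one NMF factor while barely resembling each other. Such a factor may recur with different genes, so an overlap filter can delete the commonest response.

Test each line before building the signature. Compute the median pairwise correlation among the factor's top 5% of cells with nonzero usage, over its top 20 genes. For clones with at least 20 cells, take the Spearman correlation between median usage and dispersion, the median distance to the clone centroid in 30 principal components. Then permute each gene independently, refit at the same rank on 30 shuffles, and recompute both statistics, keeping the observed dispersions. Look for lower similarity and a stronger dispersion correlation than the null factors give. Confirm these after depth matching and within knockdown clones, and seek independent support from ATAC peak entropy.

If everything agrees, report a variability axis separately, since a fixed gene list may miss it in tumors. Treat a factor that tracks quality as technical, and otherwise leave it unresolved. Evidence for this pattern is narrow, so do not assume every line has it.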